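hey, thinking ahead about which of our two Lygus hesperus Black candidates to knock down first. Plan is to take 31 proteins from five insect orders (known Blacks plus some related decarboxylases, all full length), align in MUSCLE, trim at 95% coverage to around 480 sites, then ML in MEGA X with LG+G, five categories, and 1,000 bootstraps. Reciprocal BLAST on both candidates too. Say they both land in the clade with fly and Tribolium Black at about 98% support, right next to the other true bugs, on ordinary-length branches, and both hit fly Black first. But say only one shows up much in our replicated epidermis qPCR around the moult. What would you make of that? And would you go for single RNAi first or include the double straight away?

My first question is whether the processing could have created that clade. MUSCLE can misalign variable ends, but these are full-length enzymes with a conserved core. Trimming discards some signal along with the gaps, yet 480 sites is most of the protein. LG+G can misgroup fast-evolving or compositionally odd sequences, and bootstrapping would repeat that bias. To mislead me here, though, it would have to pull two ordinary-length branches out of another decarboxylase family and put them exactly where true bug sequences belong. With BLAST agreeing and related decarboxylases available as alternatives, I find that very unlikely.

Next I think about what the qPCR handling does. Dissected epidermis carries some fat body and muscle, and each primer pair brings its own efficiency. Small efficiency differences could reorder two similar signals, but strong versus barely detectable would need a badly performing assay, which a routine dilution curve would reveal. Adhering tissue is also a less natural explanation than epidermal expression for a Black transcript around the moult.

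Could the quiet copy still cover for the other? Black makes beta-alanine, which can travel in haemolymph, so a supply from elsewhere is possible. It would have to meet most of the demand during tanning to hide a phenotype, and nothing here suggests that. A double injection also means either more total dsRNA or less against each target, and it needs the singles for interpretation.

I'd read these as two real Black paralogues, with the epidermally expressed one probably doing most of the cuticle work. I'd start with that single knockdown, using a region without shared stretches of roughly 19 to 21 bases, and measure both transcripts. I'd expect darker cuticle after the moult, as less dopamine goes into NBAD and more into melanin. I'd add the double if good knockdown gives little darkening or the second copy rises.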